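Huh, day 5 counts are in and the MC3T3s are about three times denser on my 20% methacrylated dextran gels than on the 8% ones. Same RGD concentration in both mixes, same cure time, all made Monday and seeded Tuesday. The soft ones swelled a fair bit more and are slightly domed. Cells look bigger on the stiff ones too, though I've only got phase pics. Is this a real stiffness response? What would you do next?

It could be, since MC3T3s often spread and proliferate more on stiffer gels, but you can't tell yet. Cells can roll off a dome before attaching, so the soft gels may have started with fewer. Extra swelling also dilutes their RGD, which could explain the smaller cells too.

I'd first look for cells on the plastic around the soft gels, then repeat with these changes:

1. Flatten the gels. Swell them unconfined for 48 hours before punching, or cast thin layers on methacrylated coverslips, and seed inside a silicone ring.
2. Count at about six hours and on days 1, 3 and 5. This is the quickest test, because a threefold gap from the start means seeding or attachment, while a widening gap means growth or survival.
3. Match RGD after swelling. Weigh gels as cast and swollen to estimate the dilution, then compensate. If extra RGD rescues the soft gels, ligand was limiting.
4. Give a two-hour EdU pulse on day 2, before crowding, and stain with phalloidin and DAPI for cell area. You can stain any remaining gels now.

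If the spreading and EdU differences survive across three casts, with swollen moduli measured, a stiffness response is a reasonable claim. To separate it from polymer content, vary methacrylation at a fixed dextran concentration.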